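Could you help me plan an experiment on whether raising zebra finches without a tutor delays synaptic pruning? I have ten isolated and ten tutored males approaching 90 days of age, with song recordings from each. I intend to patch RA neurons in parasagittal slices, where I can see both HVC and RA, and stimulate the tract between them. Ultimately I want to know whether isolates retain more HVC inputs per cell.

Settle your cutting angle before using either group. Seeing both nuclei at a similar distance from the midline does not mean their axons stay in that plane. A straight cut loses connections that an oblique one can keep, and a severed input looks just like a pruned one. Unequal preservation could create or hide your rearing effect.

1. Fix a ramp of about 26° to the vibratome stage. Split the brain at the midline and glue each half with its medial face on the slope and its dorsal edge downhill.
2. Cut at 300 µm. Take the slice with the most RA, over 600 µm across, and the most incoming fibers.
3. Place an electrode array on the tract about 1 mm dorsal to RA and find the most effective pair. Hold cells at −70 mV with fast inhibition blocked.
4. Lower the stimulus until 25–75% of trials fail, and average the successes for the single-fiber current. Then raise it to a plateau, accepting that maximum only if tripling the intensity adds nothing.
5. Do all this first in spare birds, with one hemisphere flat and the other tilted, because the angle has only informal support. Larger maxima with similar single-fiber currents mean more inputs survived. If you see no gain, check the tilt direction and try nearby angles.
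6. Use the chosen geometry for every experimental bird, working blind to rearing.
7. Divide each cell's maximum by the mean single-fiber current for its age and rearing group. Cross-check against 1/mean(single-fiber current/maximal current), taking each ratio within a cell.

Compare counts between groups with birds as the independent units, and report them as lower bounds that assume linear summation. Higher counts in isolates would fit delayed pruning, although you would need other ages to establish a delay.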